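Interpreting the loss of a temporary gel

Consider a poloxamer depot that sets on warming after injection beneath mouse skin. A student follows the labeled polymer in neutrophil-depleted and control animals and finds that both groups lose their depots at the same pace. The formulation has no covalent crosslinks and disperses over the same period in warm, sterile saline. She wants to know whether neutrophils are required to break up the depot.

Unchanged loss after depletion can mislead when breakdown depends on cellular oxidants, because a few surviving neutrophils may produce enough. Such materials require tests that disable the oxidative burst and follow ablated cells as they return. This depot, however, dissolves just as quickly without cells, leaving nothing for survivors to explain.

The student should normalize each curve to its early baseline and compare times to 50% signal. If the confidence interval excludes a meaningful difference, she can conclude that the depot disperses without needing neutrophils. No further animal experiments are necessary.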